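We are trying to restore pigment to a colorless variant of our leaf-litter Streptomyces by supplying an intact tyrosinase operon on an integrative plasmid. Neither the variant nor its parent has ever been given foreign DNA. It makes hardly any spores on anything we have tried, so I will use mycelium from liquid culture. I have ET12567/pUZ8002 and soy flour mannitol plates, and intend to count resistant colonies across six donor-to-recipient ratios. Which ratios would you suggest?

Titrating ratios on soy flour mannitol is the customary start, but if that agar does not permit exconjugants in your strain, all six will read zero. Spend those plates on a second medium.

Make casein starch agar from 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, adjusted to pH 7, and split every mating between the two. Use young, homogenized mycelium without heating it. Supplement both agars with 60 mM CaCl₂, which with mycelium may double or triple the yield relative to magnesium.

Next, add S17-1 as a donor. Although it methylates DNA, it can improve recovery by an order of magnitude. These preferences have little testing behind them, so trust your own side-by-side counts.

Use 10⁷–10⁸ washed donors, with a plasmid-free control per agar. Overlay with nalidixic acid and your selective drug after 14–20 hours at 30 °C, then keep everything ten days or more. Calcium can leave true exconjugants slick and creamy, so subculture those under selection without added calcium or magnesium. Check integration by PCR before scoring pigment.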